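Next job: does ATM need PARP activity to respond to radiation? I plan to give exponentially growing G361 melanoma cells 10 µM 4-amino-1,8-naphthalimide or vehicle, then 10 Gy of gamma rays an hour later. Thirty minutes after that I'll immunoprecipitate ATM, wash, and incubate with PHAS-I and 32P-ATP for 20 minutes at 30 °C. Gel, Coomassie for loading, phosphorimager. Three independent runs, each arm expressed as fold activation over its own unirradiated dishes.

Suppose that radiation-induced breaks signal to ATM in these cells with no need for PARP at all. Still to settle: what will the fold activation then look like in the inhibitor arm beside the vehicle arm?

The phosphorimager reports PHAS-I phosphorylation by the recovered ATM, whatever activated that ATM in the cell. Fold activation then divides the irradiated signal by the unirradiated one, so it can fall through a rising denominator as readily as through a falling numerator.

Direct interference with the kinase reaction is unlikely, since the inhibitor is largely washed away. The more serious issue is what it does to the unirradiated cells. These are growing exponentially and will spend 90 minutes with PARP inhibited. Spontaneous single-strand breaks persist, some with PARP bound, and replication forks meeting them can generate double-strand breaks. These can activate ATM without any radiation.

The exposure is short and affects mainly the S-phase fraction, so the damage will be far below the roughly 400 double-strand breaks per cell from 10 Gy. However, ATM does not respond proportionally. A few tens of breaks can activate much of a cell's pool, and 10 Gy is near saturation. Inhibitor-induced damage can therefore lift the baseline appreciably while adding almost nothing to the irradiated signal. This assay also typically spans only a few fold. As an illustration, vehicle values of 1 and 3 give threefold activation, whereas inhibitor values of 1.5 and 3 give twofold. That would look like a halving of the response above baseline, with radiation signalling entirely intact. Coomassie staining would reveal nothing amiss.

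Fold activation will therefore probably be lower in the inhibitor arm even though PARP is unnecessary, by an amount that depends on the baseline rise. All four conditions should be run together, corrected for immunoblotted ATM in the precipitates, and expressed against the same unirradiated vehicle sample. PARP independence predicts similar irradiated activities, with elevated activity from inhibitor alone. Staining the inhibitor-only cells for γH2AX would check the source of that elevation, while a real PARP requirement would lower the irradiated activity itself.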